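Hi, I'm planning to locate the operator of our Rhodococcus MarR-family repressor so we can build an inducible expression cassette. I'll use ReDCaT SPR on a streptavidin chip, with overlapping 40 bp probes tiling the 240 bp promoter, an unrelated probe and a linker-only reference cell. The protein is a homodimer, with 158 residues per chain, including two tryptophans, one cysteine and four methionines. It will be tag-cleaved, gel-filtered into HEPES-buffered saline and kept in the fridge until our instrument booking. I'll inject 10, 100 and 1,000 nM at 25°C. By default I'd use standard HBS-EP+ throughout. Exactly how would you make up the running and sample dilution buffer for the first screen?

HBS-EP+ suits a protein that stays competent to bind DNA in air-saturated saline without a cofactor, so I need to consider whether this repressor will. Its pH and 150 mM salt are reasonable for operator recognition, and the surfactant, unrelated probe and reference cell deal with stickiness at 1,000 nM. EDTA could disable a metal-dependent regulator, but most MarR proteins bind DNA without a ligand, and nothing here suggests a metal requirement. The tryptophans and methionines are unremarkable under these mild conditions.

The single cysteine is harder to dismiss. Several MarR-family repressors, notably the OhrR type, sense oxidants through one cysteine per chain, and its modification can release them from DNA. A homodimer also has two copies that might form a disulfide within or between dimers. I do not know whether this cysteine is regulatory or even exposed, but the protein will wait in the fridge without reductant, and HBS-EP+ will not reverse any oxidation. Every tile could then look negative, and neither control would tell me why.

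Reductant has little downside. A cytoplasmic repressor is unlikely to need a structural disulfide, streptavidin has no cysteines, and DNA hybridization is unaffected. It should be present during storage too, because oxidation to sulfinic or sulfonic acid cannot be undone on the day.

The risk of a falsely blank screen is enough for me to change the default. I would make 10 mM HEPES, 150 mM NaCl, 3 mM EDTA and 0.05% P20, add fresh TCEP to 1 mM from a neutralized stock, adjust to pH 7.4 and filter. I would use that same batch for running and all sample dilutions, and include 1 mM TCEP in the gel-filtration and storage buffer so that the protein arrives reduced.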